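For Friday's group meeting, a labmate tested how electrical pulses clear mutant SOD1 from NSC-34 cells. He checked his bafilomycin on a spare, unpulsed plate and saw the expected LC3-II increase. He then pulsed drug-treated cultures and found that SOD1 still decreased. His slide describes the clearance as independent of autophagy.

Electrical pulses can wipe out most signs of a bafilomycin block, so the spare plate cannot support this slide. Evidence for the effect is sparse, but he can check directly. He should compare vehicle sham, bafilomycin sham, and bafilomycin pulsed cultures, keeping the drug on and lysing at the last pulse, before markers can rebound. Normalized LC3-II should rise with the drug and stay high with pulsing. If it sinks toward vehicle levels, he has not demonstrated a block, and the SOD1 decrease leaves autophagy in contention.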